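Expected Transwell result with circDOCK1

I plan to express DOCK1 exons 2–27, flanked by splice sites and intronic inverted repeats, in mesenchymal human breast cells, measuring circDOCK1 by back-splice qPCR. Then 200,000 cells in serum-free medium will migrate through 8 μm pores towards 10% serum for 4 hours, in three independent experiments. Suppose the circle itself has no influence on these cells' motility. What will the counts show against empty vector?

Let's set the circle's effect to zero and ask what else differs from empty vector. We are also making linear precursor, which back-splice qPCR won't see. If only roughly 10 to 30% circularises, we make about two to nine linear transcripts per circle, although the circle's longer life offsets that at steady state.

Could those transcripts move the counts? Exons 2–27 span roughly 2.7 kb, or 900 codons, about half of DOCK1. They lack the normal start codon and the DHR-2 domain that activates Rac, so they cannot supply active DOCK1. An interfering fragment would need translation from an internal start, stable folding and enough abundance to compete with the native protein. That is possible, but it takes several favourable steps, and leftover linear RNA alone gives us little reason to expect a shift.

Next, the inverted repeats form double-stranded RNA, which could cause stress. But they mostly pair in the nucleus and resemble the repeats already abundant in human introns. With a doubling time of roughly a day or more, four hours allows at most about 12% growth, so even a 20% slowing changes cell number by only about 2%. Loading equal viable numbers handles earlier growth differences.

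Finally, we should check capacity. If we use a 24-well insert, we have about 0.33 cm² and roughly 30,000 pores, or six or seven cells per pore. That is crowded and could compress a real difference, but pores are reusable, the run is short, and both groups are equally crowded. The serum gradient should also largely persist for four hours. Neither factor creates a difference between equally motile cells.

So we expect about the same migrated counts as empty vector, with a ratio near one within ordinary scatter, even though back-splice qPCR rises strongly. A splice-site mutant control would become worthwhile if a reproducible difference appeared.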